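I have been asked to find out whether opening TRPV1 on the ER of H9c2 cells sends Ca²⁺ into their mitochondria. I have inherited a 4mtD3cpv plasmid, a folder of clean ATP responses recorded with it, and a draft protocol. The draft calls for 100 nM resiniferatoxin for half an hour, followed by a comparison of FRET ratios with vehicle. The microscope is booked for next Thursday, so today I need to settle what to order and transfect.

What stands out is that this channel gives a slow leak, whereas those ATP traces show a fast, large release. SERCA will recapture much of the leak, so matrix Ca²⁺ may barely leave its resting 0.1 µM. With a Kd near 0.6 µM, 4mtD3cpv could report ATP perfectly and miss my event. I will give up the ratio and order mito-R-GECO1, whose reported Kd is about 0.14 µM.

The dose and timing must change too. I cannot assume nanomolar potency at the ER, so I will titrate resiniferatoxin up to 10 µM against an ER sensor. By half an hour, matrix Ca²⁺ can have fallen and ER–mitochondria contacts can have decreased, so the draft could give me the wrong sign. I need the first minutes.

1. I will transfect on Tuesday, 48 hours ahead.
2. I will image through RFP filters every 5 seconds at room temperature, in Ca²⁺-free buffer with 1 mM EGTA.
3. After a baseline, I will add agonist and record for several minutes.
4. I will finish with 1 µM ionomycin to check the sensor and remaining stores.
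5. I will subtract background, calculate (F − F₀)/F₀ against each cell's baseline F₀, compare with time-matched vehicle, and report the fraction responding.

Separate coverslips will get 100 µM ATP. For specificity, I need 10 µM 5′-iodoresiniferatoxin as a pretreatment and also alone, since it can lower the matrix signal itself. At these doses I want a knockdown as well. I must measure matrix pH in parallel, because alkalinization brightens R-GECO1.

A flat Fura-2 trace would not worry me. If the matrix trace is flat, I will confirm ER release before interpreting it. The evidence for this sensor choice is narrow, so I will run a few 4mtD3cpv coverslips alongside.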